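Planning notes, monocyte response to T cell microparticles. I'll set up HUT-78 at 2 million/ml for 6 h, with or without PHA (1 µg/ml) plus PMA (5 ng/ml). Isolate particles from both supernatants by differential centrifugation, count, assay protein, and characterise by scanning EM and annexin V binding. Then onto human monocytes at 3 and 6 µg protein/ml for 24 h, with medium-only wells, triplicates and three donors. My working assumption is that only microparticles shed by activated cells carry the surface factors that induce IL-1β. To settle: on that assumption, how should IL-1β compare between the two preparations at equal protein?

Dosing at equal protein removes the difference in particle yield, so the comparison tests what the particles carry. On my assumption, resting-cell particles add membrane and protein without the inducing factors.

Could stimulation kill enough T cells for apoptotic bodies to account for the response? Annexin V would not distinguish them, since both expose phosphatidylserine. However, they would have to be abundant in the final pellet and induce IL-1β themselves. Six hours is short for extensive fragmentation, the clearing spins remove dead cells and most large bodies, and scanning EM will show whether micrometre-sized material remains. Apoptotic material also tends to dampen monocyte inflammatory responses, so a small amount would, if anything, slightly narrow the difference. It does not change the prediction.

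Absolute output will vary between donors, so I'll compare preparations within each donor. IL-1β should be clearly higher with activated-cell particles at both doses, and probably higher at 6 than at 3 µg/ml, while resting-cell particles should leave it close to the medium-only level.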